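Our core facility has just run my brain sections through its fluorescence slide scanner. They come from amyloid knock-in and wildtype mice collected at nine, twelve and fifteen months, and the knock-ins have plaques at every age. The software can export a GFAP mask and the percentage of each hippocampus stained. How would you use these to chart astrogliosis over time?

Chart clustered coverage beside total coverage for every subregion and age. GFAP loss between plaques can outweigh gains around them, so the exported percentage may sink below wildtype while focal gliosis grows.

Remove objects under roughly 1400 µm² from the same mask, first tuning that limit on pilot scans to keep clusters and drop most single astrocytes. Per mouse, calculate 100 × stained area / region area before filtering for total coverage, and afterward for clustered coverage. The curves don't diverge in every model, so verify yours against the scans and with slightly different limits.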